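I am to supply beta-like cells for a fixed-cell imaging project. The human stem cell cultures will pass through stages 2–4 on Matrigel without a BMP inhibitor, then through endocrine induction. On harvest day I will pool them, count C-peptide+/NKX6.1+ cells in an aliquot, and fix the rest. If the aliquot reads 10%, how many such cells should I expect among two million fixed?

I am forecasting from a marker count, and that can flatter a culture whenever something harder remains to be done. Algae kept in darkness, for instance, can retain a healthy fluorescence ratio with no measurable photosynthetic electron transport.

The pancreatic version arises at stage 4. Without BMP inhibition, PDX1+/NKX6.1+ cells can also express intestinal CDX2 and go on to make very few endocrine cells. Even low CDX2 is no guarantee, since brief early LDN193189 lowers it without the gain in yield that sustained Noggin brings.

But that error needs a step between the count and the outcome, and I have none. My aliquot comes after induction, so any failure to differentiate is already in the 10%. I'll mix the pool well, count as usual, and expect about 200,000 C-peptide+/NKX6.1+ cells.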